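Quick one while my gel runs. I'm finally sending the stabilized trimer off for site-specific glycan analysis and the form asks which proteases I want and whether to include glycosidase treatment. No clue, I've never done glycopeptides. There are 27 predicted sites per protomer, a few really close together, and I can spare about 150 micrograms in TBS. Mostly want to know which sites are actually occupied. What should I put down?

Put down: "Separate trypsin, chymotrypsin and alpha-lytic protease digests, followed by Endo H, then PNGase F in oxygen-18 water. Priority is site occupancy."

- The three digests give overlapping peptides, your best chance of separating those close sites. If alpha-lytic protease isn't offered, ask whether Glu-C suits your sequence.
- Endo H leaves a 203 Da tag at oligomannose and hybrid sites. PNGase F then leaves a 3 Da shift at complex sites, while empty sites stay unchanged. The labeled water distinguishes glycan removal from earlier spontaneous deamidation.
- About 100 micrograms is usually enough, ideally at 0.5 to 1 mg/mL, leaving 50 for a repeat. TBS is normally fine, but confirm their minimum amount.

PNGase F alone in labeled water is a cheaper option if you only want occupied versus empty. Add intact glycopeptide analysis on an untreated portion if you also want glycan compositions.

Send the exact construct sequence, including tags and stabilizing mutations, and flag the clustered sites so they can check predicted cleavage. Ask them to inactivate the proteases before labeling, since residual activity adds oxygen-18 to peptide ends, and to report percent occupancy per site with uncovered or unresolved sites marked separately.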